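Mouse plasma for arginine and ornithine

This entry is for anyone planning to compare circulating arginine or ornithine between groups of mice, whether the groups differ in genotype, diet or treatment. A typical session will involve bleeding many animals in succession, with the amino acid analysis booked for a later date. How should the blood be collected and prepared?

Whole mouse blood left on ice for about two hours yields, in some samples, plasma with under 20 µM arginine and over 150 µM ornithine. Typical fasted averages after prompt processing are about 70–115 µM and 60–85 µM. The hold is the likely cause, probably by way of arginase, so saving tubes for one spin risks reporting a depletion the mice never had.

1. Set up the centrifuge, labeled tubes and freezing supplies before the first bleed, so that no sample has to wait.
2. Draw into EDTA and centrifuge each tube immediately. This is where the session most needs planning, because even a shorter stay on ice cannot be assumed safe.
3. Quick-freeze the plasma and store it at −80°C until analysis. Follow steps 2 and 3 in full, since it is the complete procedure that is expected to avoid extreme values. Minor losses can still occur.
4. If a delay is unavoidable, first split draws from several mice in every group. Spin one half at once and the other after the longest intended time on ice. Using the same draw removes differences between animals from the comparison.
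5. Record hemolysis, quick-freeze each plasma directly after its spin and assay the halves together. This keeps freezing and the assay run from being confused with the delay.
6. Read the pairs one at a time, as only some may change. A held half with less arginine and more ornithine confirms a handling artifact. Two extreme halves direct attention to the animal, the draw or the assay.
7. For blood already held, look for very low arginine together with high ornithine. This screen misses partial losses, so validate against promptly processed samples or bleed again, and apply no fixed correction. Modestly low arginine alone does not indicate a hold, since it also occurs on high-fat diets.
8. Approve a delay only when its effect in every pair is small compared with the difference under study. Otherwise, spin and freeze as you go.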